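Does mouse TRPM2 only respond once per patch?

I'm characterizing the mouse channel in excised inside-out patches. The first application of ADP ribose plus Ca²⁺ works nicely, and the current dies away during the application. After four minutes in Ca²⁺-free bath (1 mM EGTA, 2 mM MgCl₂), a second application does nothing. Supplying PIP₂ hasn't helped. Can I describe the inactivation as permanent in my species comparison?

Not yet, because your "Ca²⁺-free" bath still holds Ca²⁺ on the order of 1 nM. That is far too little to activate TRPM2, but what matters for recovery is the affinity of the inactivated state. Human TRPM2 appears to stay trapped at that level and recovers partly at low picomolar Ca²⁺. Zebrafish TRPM2 recovers in ordinary EGTA, so species differ and mouse needs its own test.

Make a wash of 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES (pH 7.1, NaOH). Drop the MgCl₂, since Mg²⁺ competes for CDTA, and add no ADP ribose, since it stabilizes the Ca²⁺-bound inactivated state. All bath solutions should contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP, the latter to block TRPM4-like currents.

Inactivate a patch, give it four minutes in EGTA, and probe for 1–2 s. Then give the same patch four minutes in CDTA and probe again. Switch solutions quickly, because recovered current may vanish fast.

If current returns only after CDTA, even partly, that supports Ca²⁺ trapping. It isn't proof, as CDTA might also strip structural metals, and it doesn't show recovery in living cells.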